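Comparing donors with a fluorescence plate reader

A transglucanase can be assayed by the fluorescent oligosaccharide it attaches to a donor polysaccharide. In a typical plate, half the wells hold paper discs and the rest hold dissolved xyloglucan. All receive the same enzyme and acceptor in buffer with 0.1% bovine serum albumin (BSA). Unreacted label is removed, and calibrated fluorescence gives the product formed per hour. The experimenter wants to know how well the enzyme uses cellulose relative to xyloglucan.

Fluorescent product forms only where enzyme reaches donor chains. At 0.1% BSA, paper can read far too low, probably because enzyme sticks to its fibres. About 3% can lift that signal while scarcely changing the soluble reaction.

Therefore, titrate BSA from 0 to 10% on both donors. At each level, also leave enzyme on damp discs overnight without acceptor, elute for six hours, and assay on xyloglucan. Divide by the activity of an identically handled, disc-free control. Rising recovery supports adsorption. Report the donor ratio at the lowest BSA concentration giving near-maximal activity on paper.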